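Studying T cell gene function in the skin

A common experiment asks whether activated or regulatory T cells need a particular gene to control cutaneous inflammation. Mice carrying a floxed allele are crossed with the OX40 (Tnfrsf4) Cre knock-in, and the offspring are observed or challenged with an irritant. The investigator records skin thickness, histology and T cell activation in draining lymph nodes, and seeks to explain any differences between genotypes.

Such offspring should be regarded as combined T cell and keratinocyte knockouts, because this driver recombines extensively in healthy epidermis and hair follicles. Littermate comparisons cannot separate the two contributions. Even T cell activation is ambiguous, since damaged skin activates normal T cells.

The remedy is to use the animals as donors. Irradiated, congenically marked, Cre-negative hosts receive Cre-positive marrow with either floxed or wild-type target alleles. Challenge follows eight to twelve weeks later, once chimerism is confirmed. In the reciprocal experiment, mutant and control hosts receive wild-type marrow. A T cell effect should follow the donor, whereas an effect that follows the host implicates skin. Transferring purified T cells excludes other marrow lineages.

The same epidermal activity can produce a strong deleted band in tail or ear biopsies. Inherited deletion is therefore assessed in sorted B cells and Cre-negative littermates.

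The evidence rests on reporter imaging and one floxed gene, so each allele should be tested in sorted keratinocytes. If it remains unrecombined there, intact mice may suffice.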